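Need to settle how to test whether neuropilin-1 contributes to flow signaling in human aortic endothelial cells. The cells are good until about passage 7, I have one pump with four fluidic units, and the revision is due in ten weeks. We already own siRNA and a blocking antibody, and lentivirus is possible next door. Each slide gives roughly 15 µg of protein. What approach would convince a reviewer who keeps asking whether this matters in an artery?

I'd pair siRNA and rescue in your aortic cells with en face staining of mouse aorta, since more culture work alone won't satisfy this reviewer.

- In weeks 1 to 2, bank early-passage cells, confirm at least 70% protein knockdown with two siRNAs at 10 to 25 nM, and start an siRNA-resistant NRP1 lentivirus. Request tissue now.
- In weeks 3 to 6, run two control and two knockdown slides together at 15 dyn/cm², with static partners off the pump. Measure phospho-Akt and phospho-eNOS at 15 to 30 minutes, and KLF2, KLF4 and alignment at 24 to 48 hours. Aim for four runs each, at passages 4 to 6, ideally across two donors. If you starve the cells, repeat the key result in unstarved, serum-rich cultures. Scarce ligand can make a co-receptor such as Endoglin look essential, though NRP1 may behave differently.
- In weeks 7 to 8, rescue the clearest readout, leaving two weeks for repeats and writing.

Meanwhile, stain NRP1, VE-cadherin and KLF4 in five or six mice, comparing the arch's inner curvature with the descending aorta. That is correlative, so fixed aortas from a collaborator's inducible endothelial knockout would be much stronger. There isn't time to breed them. If someone nearby does pressure myography, flow-mediated dilation with your antibody is a functional alternative, provided it recognizes that species. A negative result says little, though, because blocking ligand binding may spare flow signaling.

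Budget one lane per slide, cutting the membrane to read eNOS and Akt together.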